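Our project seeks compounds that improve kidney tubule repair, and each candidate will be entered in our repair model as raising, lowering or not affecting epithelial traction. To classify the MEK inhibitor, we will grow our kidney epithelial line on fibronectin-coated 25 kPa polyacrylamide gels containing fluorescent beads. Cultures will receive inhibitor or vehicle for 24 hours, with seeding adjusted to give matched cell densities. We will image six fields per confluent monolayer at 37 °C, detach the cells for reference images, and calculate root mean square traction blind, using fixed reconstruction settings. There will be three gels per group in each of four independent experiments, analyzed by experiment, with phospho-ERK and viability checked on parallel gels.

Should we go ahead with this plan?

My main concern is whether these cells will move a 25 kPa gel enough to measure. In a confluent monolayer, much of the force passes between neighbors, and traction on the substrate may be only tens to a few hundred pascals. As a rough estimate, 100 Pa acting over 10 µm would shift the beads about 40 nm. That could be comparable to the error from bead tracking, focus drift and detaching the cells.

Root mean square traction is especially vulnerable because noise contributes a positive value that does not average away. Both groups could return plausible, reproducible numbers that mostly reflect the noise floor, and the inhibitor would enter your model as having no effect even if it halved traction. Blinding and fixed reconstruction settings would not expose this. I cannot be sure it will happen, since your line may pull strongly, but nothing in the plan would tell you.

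There is also the question of what the vehicle baseline stands for. Raising or lowering traction is defined against the control, so would that control stay the same throughout the process you are modeling? A repairing tubule passes from a sheet with gaps to a closed one. Cells at free edges spread and pull on the substrate, and their traction may change once those edges disappear. MEK signaling contributes to migration, so the inhibitor need not affect both states alike. Its effect could differ in size or even in sign. I cannot tell whether it does, and confluent cultures alone could never show it.

I would revise the plan to run vehicle and inhibitor at both roughly 80% coverage and complete closure in every experiment, with densities matched within each state. Include a cell-free gel to establish the noise floor. Compare absolute traction under the cells without pooling coverages, and assign a single label only if both states agree. Otherwise, enter the effect as dependent on coverage.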